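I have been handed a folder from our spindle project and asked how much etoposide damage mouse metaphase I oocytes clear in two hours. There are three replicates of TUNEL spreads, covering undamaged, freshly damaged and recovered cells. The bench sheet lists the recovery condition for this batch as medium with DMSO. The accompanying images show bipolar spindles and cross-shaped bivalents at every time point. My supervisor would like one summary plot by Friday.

Can I take the decline at face value? I would doubt it if these damaged cells had recovered without microtubules, because bivalents then lose their organisation and TUNEL can fade while breaks persist. This batch recovered in vehicle with spindles present, and the recovered bivalents kept their shape, so that concern does not apply.

I will do the ordinary analysis. For each replicate I will calculate (recovered − undamaged)/(freshly damaged − undamaged), subtract it from one, and plot the three values with their mean as the TUNEL estimate of damage repaired.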